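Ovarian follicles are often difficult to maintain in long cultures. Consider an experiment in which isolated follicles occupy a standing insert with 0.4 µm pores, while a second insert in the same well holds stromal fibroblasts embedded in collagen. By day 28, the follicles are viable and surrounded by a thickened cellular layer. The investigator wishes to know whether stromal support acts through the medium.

Answering requires proof of separation. Fibroblasts can enter a nearby insert in around three weeks and envelop specimens that remain perfectly healthy. Neither cell shape nor collagen I reveals who built the layer. Use stably labeled fibroblasts, since dyes fade with division, and examine the wells weekly. At harvest, image the follicles in place and look for label in their outer layer, with source and unexposed controls. Analyze results with and without affected wells. Such crossover is documented only qualitatively, and inconsistently across laboratories, so check each new system before claiming contact independence.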